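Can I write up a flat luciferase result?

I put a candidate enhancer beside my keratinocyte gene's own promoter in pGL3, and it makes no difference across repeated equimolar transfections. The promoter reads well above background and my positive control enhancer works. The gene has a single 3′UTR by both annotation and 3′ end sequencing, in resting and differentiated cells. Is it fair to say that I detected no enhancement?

Best answer: Yes. Divide normalized activity with the candidate by normalized activity without it, give the confidence interval across transfections, and report no detected transcriptional enhancement with that promoter in those cells.

I would hesitate if the gene made alternative 3′UTRs. An enhancer might then help cleavage at a weak proximal polyadenylation site, which pGL3's strong SV40 site would obscure. Yours makes just one 3′UTR, so there is no proximal alternative to swap in. Your controls show that the assay works, and the usual interpretation stands.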